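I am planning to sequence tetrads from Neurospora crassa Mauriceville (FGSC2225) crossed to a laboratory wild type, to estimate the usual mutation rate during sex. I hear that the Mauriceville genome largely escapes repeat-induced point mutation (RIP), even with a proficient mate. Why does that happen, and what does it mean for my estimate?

The cause is probably a natural defect in rid, a gene required for full RIP, although mating type, strain background, and fewer or poorly mapped repeats could contribute. The effect itself is clear: Mauriceville gains around 5 point mutations per cycle, while proficient genomes average around 135. Averaging your parents would roughly halve the proficient one's rate.

Trace every mutation to its parent, and inspect well-covered repeats for C-to-T or G-to-A clusters. If Mauriceville has almost none across many tetrads, list it separately and report its partner's mutations per ascus, unhalved.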